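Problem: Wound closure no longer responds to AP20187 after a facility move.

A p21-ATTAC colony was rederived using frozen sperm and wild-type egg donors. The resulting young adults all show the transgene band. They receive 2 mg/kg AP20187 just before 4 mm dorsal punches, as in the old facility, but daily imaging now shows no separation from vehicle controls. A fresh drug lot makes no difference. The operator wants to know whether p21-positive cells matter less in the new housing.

Likely cause: Wild-type eggs leave every rederived carrier with one transgene copy, which routine PCR cannot distinguish from two. At this dose, heterozygotes may express too little caspase to clear the cells.

Remedy: Measure genomic transgene dosage by qPCR against a reference gene, calibrating to a known heterozygote. A 2^(−ΔΔCt) value around two identifies a homozygote. Intercross the rederived mice, keep the roughly 25% that are homozygous, and rerun the unchanged drug and vehicle regimen, ideally with heterozygous littermates.

Do not postpone the injection in search of an effect. Pre-existing mRNA supplies p21 at the wound margin within about 90 minutes to three hours, and removing the cells from day 3 onward may leave closure unaffected. Evaluate baseline-normalized areas on days 1–3.

Verification: The dosage explanation is inferred from sparse evidence, and experience differs across laboratories. Test it locally by immunostaining 24-hour wounds for p21. Score the dermis on its own, since keratinocytes may persist. Until depletion is demonstrated, matching curves cannot show that the cells have become unimportant.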